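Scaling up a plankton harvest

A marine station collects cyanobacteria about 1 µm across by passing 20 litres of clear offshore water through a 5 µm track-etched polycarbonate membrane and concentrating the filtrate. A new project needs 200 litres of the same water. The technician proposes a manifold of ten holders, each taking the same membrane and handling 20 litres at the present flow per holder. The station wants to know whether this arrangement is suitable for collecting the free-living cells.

Build the manifold and keep the 5 µm membranes. Scaling up can cost a third to a half of such cells when a membrane is replaced by a fibrous cartridge, which traps them within its thickness even at a 20 µm rating. That change calls for a much coarser cartridge, chosen by measured recovery. Here the filters remain track-etched sheets, with discrete holes and no bed of fibres. Each also handles the same volume and flow as before, so the station can expect its usual recovery.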